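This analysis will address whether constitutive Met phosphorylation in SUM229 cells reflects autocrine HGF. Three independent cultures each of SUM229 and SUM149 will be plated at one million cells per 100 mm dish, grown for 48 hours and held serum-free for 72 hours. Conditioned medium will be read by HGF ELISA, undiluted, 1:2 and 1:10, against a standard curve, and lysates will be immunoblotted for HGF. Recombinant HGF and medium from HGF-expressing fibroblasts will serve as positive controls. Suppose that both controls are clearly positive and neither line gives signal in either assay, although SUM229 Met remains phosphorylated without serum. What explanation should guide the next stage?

The positive controls establish that the assays detect both recombinant and cell-made HGF, so the negative results are interpretable. The dilution series guards against a very high concentration or an interfering component suppressing the ELISA reading, and persistent phosphorylation after 72 hours without serum makes residual serum ligand an unlikely cause.

The remaining question is whether SUM229 could make enough HGF to activate Met while escaping detection. A typical ELISA detects roughly 0.1 ng/ml, whereas robust Met phosphorylation generally takes nanograms per millilitre, and a million or more cells will have had three days to condition the medium. HGF held on surface heparan sulfate or retained inside the cells would be collected in the lysate, which is also negative. A hidden loop would therefore have to sustain signalling while leaving almost no ligand in either compartment, which is too unlikely to steer the work.

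SUM229 thus resembles SUM149 in lacking detectable HGF, and its Met activity needs another source. The candidates are transactivation by another kinase, particularly EGFR or Src, receptor overexpression, and an activating MET alteration. These can be separated by measuring phospho-Met after brief EGFR, Src or Met inhibition, comparing total Met between the lines, and checking MET sequence and copy number.

The next stage should proceed on the explanation that Met phosphorylation in SUM229 is ligand-independent, with kinase crosstalk as the first mechanism to test.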